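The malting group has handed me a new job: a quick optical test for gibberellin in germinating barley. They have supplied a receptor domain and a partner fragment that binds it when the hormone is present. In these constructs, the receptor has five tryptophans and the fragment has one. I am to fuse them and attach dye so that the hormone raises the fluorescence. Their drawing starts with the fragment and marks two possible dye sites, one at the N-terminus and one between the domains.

I should use only the N-terminal dye site and move the receptor directly behind it, after a short spacer. Its five tryptophans offer more chances for the contact quenching that hormone binding might relieve. Filling both sites, as in some antibody sensors, could leave the dyes quenching each other even with gibberellin bound. A darker starting state is useful only if binding undoes it. The evidence for this layout comes from a different protein pair, so I will check tryptophan exposure and compare the fold brightening of both orders.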